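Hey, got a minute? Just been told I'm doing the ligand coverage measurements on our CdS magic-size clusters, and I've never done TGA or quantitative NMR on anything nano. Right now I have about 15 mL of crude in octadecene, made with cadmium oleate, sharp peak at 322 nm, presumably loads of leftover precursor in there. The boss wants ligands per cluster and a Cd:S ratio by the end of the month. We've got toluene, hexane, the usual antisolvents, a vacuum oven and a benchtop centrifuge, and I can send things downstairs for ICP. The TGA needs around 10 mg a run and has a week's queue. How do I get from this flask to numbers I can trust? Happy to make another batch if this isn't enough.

I'd purify gently, then use quantitative NMR for oleate and ICP for Cd and S on the same batch, with TGA as a cross-check. Leftover cadmium oleate inflates both answers, and washing can turn some oleate-capped clusters into ordinary dots, so purification is most of the job. Book the TGA and ICP now.

Practice on 2 mL first. Spin out any solids and check them for clusters, dilute with an equal volume of toluene, add ethyl acetate until cloudy (with a little acetonitrile if needed), spin for five minutes and redissolve in toluene. Avoid alcohols, which strip ligands and can transform these clusters. Try two or three rounds, checking the absorption each time. You're done when octadecene is gone from the NMR and oleate per unit of cluster absorbance levels off.

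A new red tail means dots, and size exclusion in toluene is then your fallback. If that fails too, ask your boss about a batch made with cadmium phenylacetate, which tends to survive washing better. That may not hold in every lab, so run the same checks. You'd also be measuring a different ligand's coverage, using its CH2 signal.

Dry briefly under vacuum at room temperature, recheck the spectrum and weigh. A shift to 311 nm is the other isomer, which cool storage favors even in powder, so keep the temperature steady and check again after the TGA wait. You want about 50 mg overall, so the trial tells you whether to make more.

For NMR, dissolve 10 mg in 0.6 mL of deuterated benzene or toluene with a few accurately weighed milligrams of ferrocene or dimethyl terephthalate. Use a relaxation delay of at least five times the longest T1, with 60 seconds a sensible start. Integrate the two vinyl protons near 5.5 ppm. Bound oleate is broad, while sharp features suggest free material.

Send triplicate 2 mg portions for ICP and request closed-vessel oxidizing digestion, because sulfur lost as hydrogen sulfide inflates Cd:S. Run TGA under nitrogen at 10 °C per minute to about 550 °C, telling the operator it contains cadmium. The loss approximates the organic fraction.

Finally, check charge balance: moles of oleate should be about twice the excess of Cd over S. This won't reveal leftover precursor, which balances too. Ligands per cluster needs an independent or assumed core formula, so report measured oleate:Cd:S and state that assumption alongside it.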